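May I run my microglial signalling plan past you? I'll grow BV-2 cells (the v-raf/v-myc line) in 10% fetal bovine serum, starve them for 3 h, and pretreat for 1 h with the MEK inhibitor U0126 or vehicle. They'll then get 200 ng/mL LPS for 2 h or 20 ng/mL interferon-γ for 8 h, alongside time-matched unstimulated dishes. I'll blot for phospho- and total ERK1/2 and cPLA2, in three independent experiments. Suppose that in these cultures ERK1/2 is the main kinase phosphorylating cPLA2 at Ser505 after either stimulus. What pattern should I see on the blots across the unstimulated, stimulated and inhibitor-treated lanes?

U0126 blocks MEK, so ERK should lose its activating phosphorylation, and if ERK is the main Ser505 kinase, phospho-cPLA2 should follow it down. The v-raf makes me pause, since it feeds MEK independently of serum and could keep the baseline up despite starvation. To hide stimulation, though, it would have to nearly saturate the pathway, and BV-2 cells retain inducible ERK signalling. It also acts upstream of the drug, so it can't bypass the block. At most I'd expect a somewhat smaller fold increase, which your time-matched dishes let you measure.

So the unstimulated lanes should show some basal phospho-ERK1/2 and phospho-cPLA2. Both should be stronger after 2 h of LPS or 8 h of interferon-γ. With U0126, phospho-ERK should be faint or absent, and phospho-cPLA2 should drop to around baseline or below, perhaps with a residual band from other kinases. Total ERK and cPLA2 should stay roughly level, so the phospho-to-total ratios will rise together with stimulation and fall together with the inhibitor.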